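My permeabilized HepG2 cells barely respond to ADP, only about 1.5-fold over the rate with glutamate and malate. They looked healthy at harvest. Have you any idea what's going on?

Incomplete permeabilization is my first guess, since ADP can't enter intact cells. With rotenone, 10 mM succinate and 2.5 mM ADP present, titrate digitonin in steps of about 2 µg per million cells, and use the lowest dose giving maximal respiration.

Too much detergent is next. Add 10 µM cytochrome c after ADP, and if respiration rises more than about 15%, reduce the dose and harvest more gently.

If neither helps, titrate FCCP. A large rise suggests limiting ADP, so try a fresh, neutralized stock at up to 5 mM. Little response suggests limited substrate supply, so add 5 mM pyruvate. HepG2 cells can respire modestly on glutamate and malate, and a threefold or better ADP response with succinate and rotenone would indicate that your preparation is sound.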